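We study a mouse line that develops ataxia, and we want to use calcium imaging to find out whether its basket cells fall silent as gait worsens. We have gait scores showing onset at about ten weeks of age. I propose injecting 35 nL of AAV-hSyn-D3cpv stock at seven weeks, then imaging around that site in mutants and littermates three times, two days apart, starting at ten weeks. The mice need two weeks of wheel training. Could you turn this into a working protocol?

A quick reading of that experiment could blame the mutation for silence and cell loss caused by the labeling. Interneurons near this injection are bright by days 3–4, but may stay usable only until about day 6, or day 12 with mannitol. Their axons bleb, and they die 2–4 days later. Littermates cannot rescue the comparison if both groups have lost their cells. Inject just before the age you want to study.

1. Pilot your batch and dose in both genotypes. Take stacks of the same cells every two to three days from day 3, looking for beaded axons, swollen somata and missing cells. The expected timings rest on little evidence, and your mutants may differ.
2. Set the deadline two to three days before the first change. Until then, pencil in day 10 with mannitol or day 5 without, counting injection as day 0.
3. Calculate the latest start as deadline − (sessions − 1) × spacing. You get day 6 with mannitol and an unworkable day 1 without it.
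4. Implant headplates at about six weeks of age, and complete wheel training and handling before injection.
5. Inject five days before the mice turn ten weeks old. With veterinary approval, give both groups 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus. The mannitol timing assumes window placement 24 hours later, so check any same-day implantation in your pilot.
6. Allow about three days of recovery, then map cells on day 4 if the animals are well.
7. Record on days 5, 7 and 9, balancing genotypes across time slots.
8. Repeat the stacks at each session and on day 12. Flag recordings made shortly before damage, even if brightness and resting calcium looked normal. Inspect previously unimaged fields too, since damage there argues against photodamage.

To examine later disease stages, inject separate cohorts shortly before each target age.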